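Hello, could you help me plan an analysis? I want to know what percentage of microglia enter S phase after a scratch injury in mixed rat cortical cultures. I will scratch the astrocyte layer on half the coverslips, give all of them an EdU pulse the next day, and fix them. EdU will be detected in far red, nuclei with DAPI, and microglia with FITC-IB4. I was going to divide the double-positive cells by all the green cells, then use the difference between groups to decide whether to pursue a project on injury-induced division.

Your percentage depends on which cells you recognize as microglia, so put Iba1 in your free red channel. In fixed cultures like yours, IB4 gives a bright signal only in round microglia. Ramified cells would drop out of both numerator and denominator, leaving a labeling index for the round subset. If injury makes cells round up, you would also be comparing differently selected populations, and the index could shift without any change in DNA synthesis.

I would proceed as follows.

1. Fix scratched and intact sister coverslips in 4% paraformaldehyde (25 minutes), and permeabilize with 0.1% Triton X-100. Develop the EdU according to your kit, then block in 2% donkey serum (two hours).
2. Add anti-Iba1 at 1:800 for an overnight incubation at 4°C, then a Cy3 secondary for one hour. Keep the FITC-IB4 and DAPI. CD11b would also serve, since it too labels both shapes.
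3. Handle all coverslips in the same staining run. Collect at least ten random fields from each culture under identical imaging settings, and code the files.
4. Begin with the green channel alone and mark the cells you see. Then uncover Iba1 and count the ones you missed, in both scratched and intact cultures. Checking only that green cells are also red would conceal the loss.
5. Count every Iba1-positive cell, whatever its form, and record whether its nucleus contains EdU.
6. Calculate the index as 100 × cells positive for both Iba1 and EdU ÷ all Iba1-positive cells. Report total microglia per field alongside it.
7. List round, IB4-bright cells separately, with unchanging size and intensity limits. A rise in these alone does not demonstrate division.

The lectin could define the whole population in future runs only if step 4 shows that it marks the same cells as Iba1 in both groups. Make your decision about the project from the Iba1-based index.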